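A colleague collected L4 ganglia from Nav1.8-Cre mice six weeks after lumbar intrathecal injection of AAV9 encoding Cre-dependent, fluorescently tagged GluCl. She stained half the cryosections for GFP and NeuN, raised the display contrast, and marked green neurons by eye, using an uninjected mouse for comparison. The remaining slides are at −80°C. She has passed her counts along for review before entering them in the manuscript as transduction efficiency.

These counts may be too low. Tagged GluCl delivered this way can be so scarce that antibody-stained positives blend into background. Recount using amplified in situ hybridisation against the tag's mRNA, first checking the spare slides' RNA with a positive-control probe. At fixed imaging settings, count neurons exceeding the mean plus two standard deviations of negative-control-probe background, out of roughly 300 or more per mouse. Add virus-injected Cre-negative mice, since an uninjected animal cannot reveal leak. Any undercount is of unknown size, so keep the antibody figures only if positives separate clearly and neighbouring hybridised sections agree.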